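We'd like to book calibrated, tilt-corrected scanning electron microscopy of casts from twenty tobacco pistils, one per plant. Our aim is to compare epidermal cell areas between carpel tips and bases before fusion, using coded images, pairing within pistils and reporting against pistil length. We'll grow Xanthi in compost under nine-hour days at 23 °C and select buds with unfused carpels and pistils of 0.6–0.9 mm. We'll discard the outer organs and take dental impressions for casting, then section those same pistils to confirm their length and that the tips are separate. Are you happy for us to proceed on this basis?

Nine-hour days limit the light available for growth as well as setting the photoperiod. Xanthi is essentially day-neutral, however, so at 23 °C in compost I would expect it to flower, if somewhat slowly. Because buds are chosen by pistil length and fusion state, slower growth should not shift the comparison. Any already fused within the size window are simply ineligible.

Removing the outer organs exposes a small, soft structure to drying and wounds the tissue near its base. Dental impression material goes on directly after dissection, though, and sets within minutes while covering the surface. That leaves little opportunity for water loss and too little time for wound-induced growth to change cell areas. The discarded organs are not needed for staging, since the pistil supplies that measurement.

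The impression step deserves the most thought, because the same specimen is sectioned afterwards. Could peeling the mould pull joined tips apart and make them look unfused? The buds are selected as unfused before moulding, so the sections confirm an earlier observation, and tearing an established join would probably leave damaged cells visible. Dental silicone is flexible and gentle enough for living shoot apices, so I expect the tissue to remain fit for sectioning. It may not reach the deepest part of the cleft, but comparing exposed tips and bases does not require that.

Fixation and embedding can shorten the pistils somewhat. That affects the confirming length, but cannot alter cell outlines already recorded from living tissue. Likewise, the coating, vacuum and electron beam act only on the cast, so delicate tip cells cannot collapse more than basal ones in the microscope. Curvature could make tip cells appear smaller through foreshortening, which is what the tilt correction addresses.

Pairing within pistils removes much of the variation between plants, one pistil per plant gives twenty independent comparisons, and coded images limit bias in tracing. Reporting against length accounts for development across the window. I am happy for you to book the microscopy and proceed as described.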